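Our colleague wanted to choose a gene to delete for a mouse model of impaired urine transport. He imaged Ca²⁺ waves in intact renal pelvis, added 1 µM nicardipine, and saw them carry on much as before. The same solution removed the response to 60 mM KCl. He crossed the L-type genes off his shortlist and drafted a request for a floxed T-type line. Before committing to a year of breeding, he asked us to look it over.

The shortlist was cut too early. Cav1.3 is an L-type channel that is less sensitive to dihydropyridines than Cav1.2, and its transcripts are more abundant here. The KCl control shows that the drug was active, but depolarisation strengthens block, so it cannot establish block during spontaneous waves. Had he picked isradipine, he might have lost the waves and chosen an L-type gene. That would also have been premature, because isradipine inhibits T-type channels too.

We recommend the following work before he orders, and the first two steps matter most.

1. Allocate separate preparations to nicardipine, isradipine, the selective T-type blocker TTA-A2, and time-matched vehicle. Start with three mice each and use their variance to size the follow-up.
2. Record a baseline, then increase concentration tenfold at a time from 1 nM to 10 µM. Wait ten minutes and record for five at each level.
3. Score frequency and amplitude proximally and distally. Expect about half of the waves to stop short of the distal region even without drug.
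4. Make a space-time map from a line along the pelvis. Compute propagation as 100 × wave distance / longest distance in that recording, keep the waves that stop early, and compare animal means.
5. Follow wall movement, since irregular contractions can continue without detectable fluorescence.

If both dihydropyridines suppress waves at submicromolar doses, L-type genes deserve priority. If only isradipine works, he should call the waves isradipine-sensitive and retain both Cav1.3 and T-type candidates. Suppression by TTA-A2 would support a T-type role, although it would neither exclude Cav1.3 nor reveal what isradipine blocks.

The evidence behind these explanations is limited, and the smooth muscle signal cannot tell him which cells the drugs act on. He should budget for cell-specific deletions as the test of subtype, allowing for more than one gene and Cre driver.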